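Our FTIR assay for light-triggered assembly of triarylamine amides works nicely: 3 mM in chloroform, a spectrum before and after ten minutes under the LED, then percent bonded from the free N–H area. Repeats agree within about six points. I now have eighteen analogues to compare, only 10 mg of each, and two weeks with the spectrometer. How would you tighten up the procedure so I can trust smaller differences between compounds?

First check that the lost free N–H really measures assembly. Light in chloroform oxidises triarylamines to radical cations and generates chloride. Both deplete that band, and a few percent of radicals can affect several times as many molecules, apparently by associating with neutral ones. Your irradiated values are therefore upper bounds, even after subtracting the radical fraction, and you could end up ranking photochemistry.

Spend two days on a strong assembler, a weak one and ideally a non-stacking analogue. Add tetrabutylammonium chloride in the dark to see whether it mimics irradiation, follow the radical by UV-vis-NIR, and check for growth by DLS. Stacks absorb near 3290 and 1655 cm⁻¹ and oxidised species near 3200 and 1566 cm⁻¹, though your analogues may differ. Unless N–H loss tracks both the stack bands and growth, report it as "free N–H lost" and compare assembly by scattering.

For precision, clamp the LED and a sealed 1 mm CaF₂ cell in a fixed geometry, check the power daily, and keep temperature and measurement delay constant. Use one bottle of ethanol-free CDCl₃, passing each day's portion through basic alumina, and keep aeration consistent. Subtract solvent measured in the same cell and fix your integration limits.

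Run three independently prepared 0.7 mL solutions per compound, about 4.5 mg altogether at 700 g/mol. Keep part of each as a dark control, since these solutions can assemble on standing. Randomise them across days and include a daily reference. Spectra at 0, 2, 5, 10 and 20 minutes will separate rate from plateau, and radical absorbance will flag analogues that simply oxidise faster.

If you reach a standard deviation of two points, triplicates will resolve differences of about five. Save the last two days for close pairs.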